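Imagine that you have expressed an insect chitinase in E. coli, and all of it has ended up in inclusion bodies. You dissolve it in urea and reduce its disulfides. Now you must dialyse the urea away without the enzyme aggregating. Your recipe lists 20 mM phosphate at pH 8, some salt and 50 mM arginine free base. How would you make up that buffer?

Most of you would adjust the pH last. Here, set the phosphate to 8 first, add the arginine and leave it alone. The meter will climb to about 10–10.5, and that rise may be part of what prevents aggregation, so correcting it can undo the benefit. Titrate a separate portion back to 8, dialyse a little protein against each, and compare total activity at one assay pH before committing your batch. You need that check because the evidence is thin. Keep the exposure cold and short, and skip it for proteins that are alkali-sensitive or isoelectric near 10.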